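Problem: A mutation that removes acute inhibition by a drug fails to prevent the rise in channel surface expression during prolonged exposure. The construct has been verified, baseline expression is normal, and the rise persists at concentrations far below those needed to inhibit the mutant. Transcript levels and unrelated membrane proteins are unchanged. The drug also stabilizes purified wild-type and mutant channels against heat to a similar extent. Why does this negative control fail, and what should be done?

The mutation most likely removes inhibition without removing binding. Similar thermal stabilization shows that the drug still binds the mutant, so it can still act as a pharmacological chaperone, aiding folding and export or slowing degradation. The mutation may uncouple binding from gating, or stabilization may involve a second site or other residues in the same pocket. Either way, the control never tested whether binding is required.

Measure binding affinity and surface-expression dose responses for both constructs. Then make a binding-deficient mutant, choosing residues that face the drug in conformations likely during trafficking. In Nav1.5, for example, F1760 dominates acute block, but mexiletine's chronic enhancement appears to need Y1767. Confirm normal baseline trafficking and loss of the thermal shift. If the rise disappears, direct chaperoning is supported. If it persists, investigate an indirect mechanism.

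If no such mutant folds properly, use a closely related nonbinding drug analogue. Keep the original mutant as evidence that the rise does not require channel inhibition.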